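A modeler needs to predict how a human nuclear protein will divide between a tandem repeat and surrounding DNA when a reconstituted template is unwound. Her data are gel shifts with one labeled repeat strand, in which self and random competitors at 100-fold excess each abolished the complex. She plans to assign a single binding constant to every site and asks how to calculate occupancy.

At equilibrium, bound sites divided by empty sites equals P/Kd, where P is free protein and Kd is the dissociation constant. Occupancy is therefore P/(Kd + P), which scales with 1/Kd when protein is scarce.

Her gel cannot justify one shared Kd. Competition scales with concentration/Kd, so hundredfold more DNA binding tenfold more weakly still wins ten to one. The opposite strand, also exposed by unwinding, went unmeasured and might dominate.

She should fit direct protein titrations of both strands, the duplex and matched scrambled DNAs, then calculate each occupancy from its own apparent Kd.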